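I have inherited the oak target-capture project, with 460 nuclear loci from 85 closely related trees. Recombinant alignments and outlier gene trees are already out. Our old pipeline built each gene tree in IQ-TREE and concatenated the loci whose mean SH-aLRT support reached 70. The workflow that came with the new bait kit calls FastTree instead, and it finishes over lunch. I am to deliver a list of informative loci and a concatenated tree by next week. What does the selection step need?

The usual move would be to rewrite 70 as 0.7 and carry on, but matching the scales does not match the scores. FastTree's SH-like supports tend to average much higher than IQ-TREE's SH-aLRT supports, so loci we used to reject could pass with no warning. Capturing them with baits does nothing to prevent that.

I will replace the tree call with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one locus per core, and allow several times longer. For each locus I will average all internal supports, zeros included, divide by 100, and start with a cutoff of 0.7.

If the workflow cannot be changed, I can score about 50 representative loci both ways and find the FastTree cutoff that best matches IQ-TREE's decisions. That shortcut is untested, so I would verify it on other loci. The paired scores would also show how wide the gap is in oaks, which I do not know. My locus list will state the program, models, cutoff and fraction kept.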